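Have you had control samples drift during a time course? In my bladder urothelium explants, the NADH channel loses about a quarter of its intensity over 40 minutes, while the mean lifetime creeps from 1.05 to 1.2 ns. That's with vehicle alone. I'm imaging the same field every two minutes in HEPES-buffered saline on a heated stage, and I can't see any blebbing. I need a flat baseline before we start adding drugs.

I'd suspect cumulative light exposure first, which can alter NADH well before blebbing. On one explant, compare your repeatedly imaged field with another imaged only at 0 and 40 minutes.

- If only the repeated field drifts, cut power by about 30% and image every five minutes, binning to recover counts.
- If both drift, the tissue is probably settling or short of substrate. Include 5 to 10 mM glucose, equilibrate for 45 to 60 minutes, and perfuse or cover the dish. Check the bath temperature too.
- If refocusing restores the signal, you're drifting between cell layers. Anchor the explant and prewarm the objective.

If some drift remains, use fresh fields at each time point and time-matched vehicle controls. Finish with 1 µM rotenone, which should raise intensity and shorten lifetime in responsive tissue.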